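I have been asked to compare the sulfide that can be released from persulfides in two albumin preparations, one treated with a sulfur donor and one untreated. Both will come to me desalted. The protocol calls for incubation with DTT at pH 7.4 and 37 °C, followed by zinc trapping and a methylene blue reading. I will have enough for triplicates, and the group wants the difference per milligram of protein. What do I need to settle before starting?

My first question is whether the reductant belongs there. I know a case where adding one backfires: 0.45 M ascorbate greatly lowers the sulfide recovered from albumin heated to 80 °C in 0.2 M NaOH. Hot alkali releases sulfide by itself, so for that kind of assay I would use trisodium phosphate, add zinc before heating and skip the ascorbate.

My incubation, though, is at pH 7.4. There is no hot alkali to do the releasing, and reduction is what defines the pool I have been asked to measure. Taking out DTT would remove the reaction I need. Switching to hot phosphate would give me alkali-labile sulfur, which may include sulfur from ordinary disulfides and answers a different question.

That leaves the ordinary procedure.

1. I will measure protein in both desalted preparations and dispense equal masses in triplicate.
2. I will prepare protein-free blanks and fresh sulfide standards in the same buffer with the same DTT, and carry them through every step. DTT can affect colour development, so they need to match the samples.
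3. I will add DTT and zinc as the protocol directs, keeping the tubes tightly capped and giving all of them the same time at 37 °C.
4. I will collect the zinc precipitates and wash them well to remove leftover reductant.
5. I will add acidic N,N-dimethyl-p-phenylenediamine and ferric chloride, recap at once, and read near 670 nm after a fixed development time.
6. I will subtract the blank, convert absorbance to sulfide and divide by protein mass. Then I will subtract the untreated mean from the treated mean and give the difference with its uncertainty.

I will report this as DTT-releasable sulfide at pH 7.4. The DTT stays, and I am following the protocol as supplied.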